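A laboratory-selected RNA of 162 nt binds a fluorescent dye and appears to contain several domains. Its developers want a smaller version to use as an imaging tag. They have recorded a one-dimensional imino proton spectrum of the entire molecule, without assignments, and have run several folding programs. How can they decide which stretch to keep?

Begin with the signal. A protected imino proton resonates at a position set by its pairing and surroundings. Under identical conditions, a native fragment should therefore show a subset of the parent's peaks. New peaks suggest rearrangement, while missing core peaks suggest lost structure. Provisionally, core means retained in place by any shorter fragment.

Next consider competition. Cutting a helix releases a strand that may steal another's partner. Cutting further removes that competitor. Hence failure at one length cannot exclude shorter lengths, and trimming until something breaks can stop too early.

Finally, one terminal nucleotide may supply a contact that tips the balance between folds. Folding programs can miss this, so the final search needs single-nucleotide resolution.

The procedure follows. Shorten both ends by successive 10-nt steps, then combine those ends asymmetrically, passing beyond failures. Wherever neighbours bracket a change, lengthen the shorter nucleotide by nucleotide, then try reducing its other end. Keep the smallest fragment with complete core signals and no new ones.

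How widely such sensitivity occurs is uncertain, and iminos cannot establish tertiary identity. Check both the NOESY overlay and dye fluorescence.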